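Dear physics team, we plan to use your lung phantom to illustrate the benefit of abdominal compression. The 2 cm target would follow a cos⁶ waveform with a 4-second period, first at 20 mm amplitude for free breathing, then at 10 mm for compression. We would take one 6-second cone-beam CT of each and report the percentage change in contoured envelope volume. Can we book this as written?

Dear colleagues, your comparison changes how widely an object ranges, and that can also change how much of its range is visible. In a rapid scan, briefly visited locations are captured from few angles and come out as washed-out smears. Two conditions can therefore suffer very different losses under identical settings.

Your free-breathing target will be contourable only around its exhale position, while the compressed one will show its whole path. The true envelope falls from about 17 cc to about 10 cc, but your contours would rise from about 5 cc to about 10 cc. Compression would appear to double the volume needing treatment.

Your two settings straddle a sudden collapse. Up to 10 mm amplitude, this target's fast-scan envelope agrees with the 4DCT maximum intensity projection (MIP). At 15 mm and beyond, it remains around 1.2 times the motionless target's volume, retaining 40% of the MIP or less. Please change the booking to a 60-second scan for each condition, plus a 4DCT of each. Keep the −600 HU threshold and lung window the same throughout, check that each slow contour is within 1 cc of its MIP, and calculate the change from those contours. You should see a reduction of a little under 40%.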